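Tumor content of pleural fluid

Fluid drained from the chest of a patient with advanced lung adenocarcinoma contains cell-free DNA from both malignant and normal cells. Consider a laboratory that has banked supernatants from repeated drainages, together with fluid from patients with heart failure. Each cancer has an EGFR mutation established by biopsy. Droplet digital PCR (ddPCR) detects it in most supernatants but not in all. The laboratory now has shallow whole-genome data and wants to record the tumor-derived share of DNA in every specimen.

Assigning the negative specimens a value below twice the ddPCR detection limit assumes that one locus speaks for all the tumor DNA. A specimen can lack detectable mutation and still show substantial chromosomal gains and losses. Accepting every ichorCNA estimate is also unsafe. In plasma, the program sometimes levels off around 5%, even with 6× coverage and low-purity initialization, while in many datasets it returns less than 3%, or zero, despite the presence of tumor DNA. Its behavior in pleural fluid must be checked locally.

Begin with the floor, on which every later decision depends. Construct the reference panel from some of the noncancer fluids. Analyze the remainder as unknowns, along with fluids from cancer patients shown independently to contain little tumor DNA, for example by deep sequencing of several mutations. The spread of these scores defines the floor. Both groups are needed, because noncancer controls may score lower than low-burden patient material.

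Next, rank the ddPCR-positive specimens by allele fraction, divide them into quartiles, and examine the correlation with ichorCNA in each. A pooled correlation can conceal failure at the bottom. Where estimates stop declining although allele fractions continue downward, enter "unquantifiable." Enter zeros as "not detected by copy number."

Then examine the ddPCR-negative specimens that stand clearly above the floor. Their signal is plausibly real, especially if the same chromosome arms are altered in the biopsy and in other drainages, and the clinical course fits. Agreement between two programs using the same reads is weaker evidence.

Last, test whether scarce input could explain each miss:

P(no mutant molecules) ≈ exp(−300 × nanograms assayed × expected allele fraction).

A tumor fraction of 20% implies an allele fraction near 0.10 for a diploid heterozygous mutation, so 2 ng gives exp(−60). Chance sampling is then excluded. Heterogeneity, clonal evolution and assay failure remain candidates, and the calculation cannot distinguish among them.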